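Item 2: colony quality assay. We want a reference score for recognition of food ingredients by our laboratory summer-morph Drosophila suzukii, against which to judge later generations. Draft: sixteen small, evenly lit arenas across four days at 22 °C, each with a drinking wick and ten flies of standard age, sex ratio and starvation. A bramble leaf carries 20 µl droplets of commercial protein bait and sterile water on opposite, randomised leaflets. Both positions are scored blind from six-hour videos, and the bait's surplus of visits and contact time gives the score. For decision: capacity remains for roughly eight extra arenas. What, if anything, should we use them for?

A fly choosing between the two leaflets meets several differences besides food. Position and leaflet quality are randomised, lighting is even, and age, sex ratio and starvation are standardised, so none of these should consistently favour the bait. The wick makes thirst an unlikely reason to visit either droplet, and sixteen arenas over four days already give a reasonable view of routine variation.

The droplets themselves are less well matched. Commercial protein bait is typically dark and viscous, and leaves a tacky deposit. Water is clear, and 20 µl at 22 °C may evaporate well before six hours have passed. For much of the recording, the comparison could therefore be between a conspicuous spot and bare leaf. Drosophila suzukii responds to visual contrast, which could add visits, while stickiness could lengthen contacts. Blind scoring cannot remove either effect, since both would be real behaviour.

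This matters for the intended use. A later generation with weakened responses to food odours or tastes might still approach and linger on a dark spot, earning a reassuring score despite having lost the trait being monitored. The size of that contribution is unknown. More bait-versus-water arenas would only measure the mixture more precisely, and water-versus-water arenas would test a side bias already handled by randomisation. Separating the explanations requires a droplet that looks and feels like bait but contains no food.

The eight spare arenas should therefore run bait against such a dummy, two on each day, with everything else unchanged. Water thickened with a non-nutritive agent such as methylcellulose and tinted with odourless dye would serve, adjusted to resemble the bait and leave a similar lasting spot. If the bait's surplus over the dummy is close to its surplus over water, physical cues contribute little, and the draft score can stand as the reference. If it is clearly smaller, the water comparison overstates food recognition, and bait versus dummy should become the reference assay for later generations.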